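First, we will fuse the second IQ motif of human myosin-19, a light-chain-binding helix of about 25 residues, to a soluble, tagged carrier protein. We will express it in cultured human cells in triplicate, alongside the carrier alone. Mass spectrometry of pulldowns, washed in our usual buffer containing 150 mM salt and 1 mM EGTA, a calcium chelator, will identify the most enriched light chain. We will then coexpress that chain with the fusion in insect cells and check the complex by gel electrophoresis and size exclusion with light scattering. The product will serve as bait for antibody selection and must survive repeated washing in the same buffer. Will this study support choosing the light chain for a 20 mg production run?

A 25-residue IQ helix has room for one light chain, so the first question is whether the cells can supply enough to identify. Ten million cells hold roughly 20 microlitres, and a light chain at one micromolar amounts to 20 picomoles, or about 350 nanograms. Recovering even 1% is ample for mass spectrometry. Abundant proteins will also stick to the carrier and beads, but your triplicate comparison with carrier alone should separate those from a partner enriched tenfold or more.

Calcium could change which chain stays bound, since 1 mM EGTA brings free calcium down to nanomolar levels or below. That would matter if you chose the partner under one condition and used it under another. Here, the pulldown and the antibody selection share a wash buffer, so a chain that needs calcium to hold on is one you would want to lose. Similarly, an isolated helix might favour a different partner than it does between its neighbours in intact myosin, but you are manufacturing the same fusion that you are screening.

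Dissociation during washing deserves a closer look. A complex with a one-minute half-life would retain about 0.1% of its light chain after ten minutes of washing, ignoring rebinding, whereas one with an hour's half-life would retain about 90%. Your pulldown therefore strongly favours durable binding. Enrichment alone does not establish that most of the fusion is occupied, but the gel and size exclusion address that. With a carrier of, say, 40 kDa, a 17 to 20 kDa chain adds over 40% to the mass, far beyond the roughly 5% uncertainty of light scattering. Insect calmodulin could compete for the helix, although strong coexpression should put your chosen chain well ahead.

Yes, I am fairly confident that this study will support choosing the light chain for the 20 mg run. It selects a partner under the conditions the bait must tolerate and checks the assembled product before you scale up, so go ahead as planned.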